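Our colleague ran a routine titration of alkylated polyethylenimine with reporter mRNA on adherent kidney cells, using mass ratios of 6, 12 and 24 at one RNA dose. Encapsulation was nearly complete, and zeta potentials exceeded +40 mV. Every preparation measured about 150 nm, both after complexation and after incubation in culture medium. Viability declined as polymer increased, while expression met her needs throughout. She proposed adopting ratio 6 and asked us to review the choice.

Her choice is sound. The lowest ratio deserves suspicion when it supplies enough polymer to capture the RNA but too little to keep the complexes dispersed. Micron-sized aggregates can then form despite a strongly positive charge, and they probably settle onto cells, increasing expression and toxicity together. Encapsulation and zeta potential alone would not have excluded that possibility.

Her diameters do exclude it. The particles at ratio 6 were as small as those at the higher ratios, both when ready for dosing and after time in medium. There is no aggregated preparation to investigate, so remixing in acidic buffer would add nothing to this decision. With all three dispersed, the decline in viability has the ordinary explanation that additional polymer, probably the free fraction, harms the cells.

She should go ahead with the usual rule and take the lowest tested ratio that binds the RNA and gives adequate expression with good survival. That is ratio 6. Her protocol should record the buffer, concentrations, complexation time and RNA dose so that later batches are made the same way.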